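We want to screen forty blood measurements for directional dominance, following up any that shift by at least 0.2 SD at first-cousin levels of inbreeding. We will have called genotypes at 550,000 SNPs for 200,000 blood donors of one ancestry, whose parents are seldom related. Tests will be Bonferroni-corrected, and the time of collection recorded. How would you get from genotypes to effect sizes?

Forty tests invite concern about false positives, but your correction handles that. The delicate part is judging slopes against a fixed cutoff when the exposure has to be inferred. The more an inferred exposure fluctuates independently of the real one, the smaller every effect appears, while the cutoff stays put.

Your real exposure is probably homozygosity for rare recessive alleles. Convenient scores such as F_UNI also count common alleles that happen to match, a large share of the variation in donors like yours. A true shift of 0.3 SD could read as 0.15 and be discarded.

I would score donors by F_ROH, which counts long stretches that are identical by descent. Keep SNPs with minor allele frequency of 5% or more, and neither impute nor prune. In PLINK, require runs of 1,500 kb and 50 SNPs, allowing one heterozygote per window, then divide summed kilobases by 3,000,000. Regress each measurement on this, with age, sex, collection time and ten principal components, and multiply the slope by 0.0625. Groups disagree about the best estimator, so before dropping any trait, add F_UNI to its model and check whether F_ROH holds most of the effect.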